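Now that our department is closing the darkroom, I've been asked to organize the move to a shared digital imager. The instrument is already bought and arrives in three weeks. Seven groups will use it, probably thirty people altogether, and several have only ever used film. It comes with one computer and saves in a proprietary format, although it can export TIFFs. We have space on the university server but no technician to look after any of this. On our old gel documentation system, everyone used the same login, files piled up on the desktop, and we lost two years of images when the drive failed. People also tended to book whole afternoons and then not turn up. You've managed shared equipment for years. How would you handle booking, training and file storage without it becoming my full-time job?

I'd automate the backups and make each group responsible for its own users. Get the seven group leaders to agree to this before delivery:

1. Have each group name a superuser to attend the vendor's installation training, teach colleagues and take a monthly turn handling problems.
2. Require 30 minutes of hands-on training before access. Film users particularly need to learn to check for saturation. Tape a one-page guide, including tray cleaning, beside the imager.
3. Use a shared calendar with 15-minute slots, a one-hour daytime limit and forfeiture after ten minutes. Longer exposures can go after hours.
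4. Ask IT now for university logins and a backed-up server folder per group. Check that the software supports multiple accounts, and fall back on group logins if individual ones are awkward.
5. Save locally to group folders, with automatic hourly copying to the server that doesn't propagate deletions. Have IT set up failure alerts and clear verified copies from the computer after 60 days. Test a restore each term.
6. Keep both the native file and a 16-bit analysis TIFF, named by date, user and target. Publication exports are often unsuitable for quantification.

Install the analysis software elsewhere so nobody occupies the imager making figures. If possible, keep the darkroom for two overlapping weeks so people can compare their own blots.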